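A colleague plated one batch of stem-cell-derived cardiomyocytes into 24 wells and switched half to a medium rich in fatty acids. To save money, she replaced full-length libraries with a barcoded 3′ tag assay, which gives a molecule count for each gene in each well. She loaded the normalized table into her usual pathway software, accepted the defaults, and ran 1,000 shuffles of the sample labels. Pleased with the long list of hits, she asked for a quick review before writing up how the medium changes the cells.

The list should wait until she has measured how much the wells differ. Twelve per group provides plenty of shuffles, but wells from one batch may vary by little more than counting noise.

Tag counts behave like other bulk RNA-seq counts, with variance μ + αμ² for mean μ and dispersion α. The default GSEA score, signal-to-noise, divides the difference in group means by the sum of their standard deviations. With α near zero, it grows roughly as the square root of the count for a given fold change. A couple of plentiful muscle transcripts that respond to the medium could therefore lift any set containing them. Mixed-label groups lose those extreme scores, making the null too easy to beat.

I recommended that she first run edgeR on the raw molecule counts. Dispersions at or below roughly 0.01 would put her list in real doubt. Next, she should normalize by median of ratios, calculate the scores, and make boxplots of them in 1,000-gene bins of increasing abundance. Boxes that keep expanding beyond a few tens of counts reveal the bias, even if the dispersions seem borderline.

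In that event, she should replace the analysis with preranked GSEA, supplying signed scores for all expressed genes and choosing gene-set permutation with the classic statistic. That statistic is unweighted, so an enormous score earns nothing beyond its rank. Her original run is defensible if the boxes level off and dispersions are mostly above 0.1.

Either way, she should inspect leading edges for dependence on a few abundant transcripts and confirm that random sets of the same sizes almost never pass a 5% false discovery rate. Finally, her central claims need a correlation-aware test such as camera. Co-regulation inflates significance under gene-set permutation in a way random sets miss, so the rerun is not guaranteed to make fewer errors overall.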